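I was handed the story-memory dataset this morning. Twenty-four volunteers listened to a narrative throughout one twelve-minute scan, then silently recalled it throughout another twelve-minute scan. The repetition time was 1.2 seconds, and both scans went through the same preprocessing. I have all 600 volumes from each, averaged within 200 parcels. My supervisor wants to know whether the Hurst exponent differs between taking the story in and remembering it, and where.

Encoding versus recall makes me ask how each series will be assembled. When those phases last seconds and alternate, I have to cut them out and join the pieces. That tends to lift the exponent towards that of similarly chopped rest, so I would need a reference processed to match.

Here, though, each activity fills its own continuous scan. There is nothing to join, and ordinary detrended fluctuation analysis of the intact runs will do.

For every parcel, I will subtract the mean and form the running sum. I will divide that into windows of s volumes, remove a quadratic from each, and take the root-mean-square residual as F(s). H is the slope of log F on log s. I will start with windows of about 10 to 100 volumes and settle on one range that is straight for both scans.

After confirming that randomly reordered volumes give roughly 0.5, I will test listening against recall within participants, parcel by parcel, controlling the false discovery rate.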